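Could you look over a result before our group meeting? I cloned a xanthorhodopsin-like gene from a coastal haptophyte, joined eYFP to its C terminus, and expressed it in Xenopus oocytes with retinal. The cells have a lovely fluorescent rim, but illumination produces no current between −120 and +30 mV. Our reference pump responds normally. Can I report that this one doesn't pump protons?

Not yet. That rim shows location, and your eYFP could still be abolishing activity. Even a little epitope can do so, although the evidence comes from essentially one protein.

Inject your next batch with the present fusion, your reference and two new constructs. Leave one untagged, with its native C terminus. Since that may traffic poorly, give the other an N-terminal leader (rat gastric H+/K+-ATPase β-subunit residues 1–105) in place of any targeting peptide, and put the Kir2.1 Golgi trafficking signal between rhodopsin and eYFP. If neither responds, assay untagged protein another way.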